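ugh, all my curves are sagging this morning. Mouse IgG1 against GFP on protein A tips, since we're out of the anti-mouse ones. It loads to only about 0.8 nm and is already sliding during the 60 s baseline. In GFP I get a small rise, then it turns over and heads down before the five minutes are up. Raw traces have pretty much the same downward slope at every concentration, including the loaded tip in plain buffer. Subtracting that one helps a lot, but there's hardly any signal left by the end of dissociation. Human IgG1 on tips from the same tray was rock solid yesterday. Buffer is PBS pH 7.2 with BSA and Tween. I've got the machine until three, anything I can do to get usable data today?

Your antibody is almost certainly falling off the tips. Mouse IgG1 binds protein A weakly at pH 7.2, which explains the low loading, the slope in plain buffer and the good behavior of human IgG1. You have a decent chance of fixing it before three.

I'd try these in order, depending on what's in the lab:

- Use protein G tips if you can borrow some, since they hold mouse IgG1 better.
- Otherwise, strengthen protein A capture with higher pH and salt. Try 50 mM Tris or borate at pH 8.5 with 1 M NaCl, keeping the BSA and Tween. Use it in every well, including the GFP dilutions, because the antibody will slide again in PBS. The kinetics will then apply to that buffer.
- If you need pH 7.2, bridge with rabbit anti-mouse IgG, ideally Fc-specific. Load it at 10 to 20 µg/mL for five minutes, rinse, then capture your antibody. Rabbit IgG holds well on protein A, whereas goat does poorly.

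Spend twenty minutes comparing the available options side by side. Load your antibody at 10 to 20 µg/mL, watch a five-minute baseline, then dip into about 100 nM GFP. Take whichever gives the flattest baseline with a clear response.

For the real run, try a threefold series down from 100 nM, with five minutes of association and ten of dissociation. Keep subtracting a loaded tip in buffer, and match its loading to the others, since the drift scales with the amount captured.

If capture still leaks, couple the antibody to amine-reactive tips with EDC/sulfo-NHS, at about 20 µg/mL in acetate pH 5, provided the stock is free of Tris and carrier protein. Allow about an hour.

This morning's subtracted traces are evidence of binding, but I wouldn't quote their off-rate, because subtraction doesn't correct for GFP leaving along with the antibody.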